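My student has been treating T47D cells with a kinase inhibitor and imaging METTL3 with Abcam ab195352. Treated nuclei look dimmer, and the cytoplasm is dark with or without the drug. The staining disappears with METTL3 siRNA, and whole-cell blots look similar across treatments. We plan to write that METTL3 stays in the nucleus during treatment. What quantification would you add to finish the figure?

Hold that sentence until you have restained. This antibody gives little cytoplasmic signal in immunofluorescence even when METTL3 is there, and an siRNA control cannot expose a pool that was never detected. Dimmer nuclei with steady total protein could well mean that METTL3 has moved.

1. Switch to Proteintech 15073-1-AP, diluted to distinguish control from depleted cells in both nucleus and cytoplasm.
2. Include cells given 5 mM aspirin and 3 mM nicotinamide for 24 hours as a cytoplasmic positive control.
3. Blot whole-cell lysates and both fractions from each condition, with purity markers. Your Abcam stock sees both pools on denaturing blots.
4. If possible, put tagged METTL3 into depleted cells and see whether tag and antibody staining shift together.
5. When the positive control works, report background-corrected nuclear and cytoplasmic means and their ratio for each cell.

Keep these checks, since the antibody recommendation rests on one laboratory's work. If both the new images and clean fractions show a cytoplasmic gain, report relocalization. If you cannot buy the antibody, build the figure on fractionation.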